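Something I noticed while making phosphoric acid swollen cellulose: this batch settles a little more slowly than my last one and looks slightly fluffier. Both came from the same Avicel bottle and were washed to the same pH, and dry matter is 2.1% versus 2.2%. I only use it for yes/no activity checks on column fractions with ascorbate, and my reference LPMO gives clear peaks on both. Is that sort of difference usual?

Yes, that's quite usual. Small differences in dissolution time, temperature and stirring as the water goes in change the floc size, and so how fluffy PASC looks and how fast it settles. Your dry matter is essentially the same and the reference LPMO works on both, so go ahead and screen your fractions. Just mix the stock well before pipetting and use a wide-bore or cut tip.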